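A control video is meant to occupy volunteers while others undergo a procedure that makes them feel detached. Yet quietly watching nature footage alone in low light produces some detachment too, so the procedure seems less effective. Whenever a comparison condition generates the outcome, the contrast understates the effect.

Try this exercise.

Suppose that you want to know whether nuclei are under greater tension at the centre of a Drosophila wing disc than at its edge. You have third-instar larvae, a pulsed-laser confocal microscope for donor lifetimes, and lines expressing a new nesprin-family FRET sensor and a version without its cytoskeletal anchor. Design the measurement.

The solution starts with the anchorless version, which, like the video, may produce the very change it should lack. Here that change is a longer lifetime, and subtracting it could erase or invert real tension. Anchorless controls typically read shorter than their sensors, but two nuclear envelope pairs in mouse embryos run backwards, without a proven explanation. A new fly pair could go either way.

Compare the means first. Check that the control occupies the envelope and reads equally at centre and edge. Include donor-only discs, which define zero FRET but leave zero force unknown. Inhibit Rho kinase, expecting the sensor's lifetime to fall, and apply stretch, examining mean and variance. Obtain the fast lifetime, probably autofluorescence, from the entire field and fix it when fitting nuclei. Report the full-length sensor's slower lifetime at centre versus edge, with larvae as replicates.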